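Still helical at 90 °C, and yet no detectable binding: that can be the fate of a small protein carrying a grafted binding motif. Possibly its helices are folded but badly arranged. I note that a distant crosslink can greatly improve such designs, and that only a binding assay identifies the winner.

My other reading concerned mice lacking a blood-vessel signal to the liver. Some liver cells still stain for the enzyme that makes carbon tetrachloride harmful, but a dose can leave no detectable injury, perhaps because activation is too weak. In both fields, having the visible equipment is mistaken for being able to finish the job.

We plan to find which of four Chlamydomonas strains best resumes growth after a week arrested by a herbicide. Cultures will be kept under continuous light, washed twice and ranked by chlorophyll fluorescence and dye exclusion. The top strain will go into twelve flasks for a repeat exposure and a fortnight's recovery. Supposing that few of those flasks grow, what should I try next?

Pigment and a sealed membrane are my equivalents of the stable fold and the liver stain, while division is the unfinished job. Our ranking may overrate a strain that merely stays intact. If I simply waited longer, or repeated with the same favourite, I might never discover that a rejected strain was better. Neither reading suggests a mechanism in algae or a way to revive them.

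Drug-arrested Leishmania can keep their fluorescence and exclude dye while mostly failing to regrow, so that staining orders lines opposite to recovery. I can only suspect this in Chlamydomonas. I'll bring back all four strains, wash independent cultures for each exposure schedule, and include untreated controls. I'll record absolute stained counts, then the fraction multiplying by day fourteen, with binomial intervals, passaging positives and keeping negatives longer. If the two rankings disagree, I'll choose by regrowth.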